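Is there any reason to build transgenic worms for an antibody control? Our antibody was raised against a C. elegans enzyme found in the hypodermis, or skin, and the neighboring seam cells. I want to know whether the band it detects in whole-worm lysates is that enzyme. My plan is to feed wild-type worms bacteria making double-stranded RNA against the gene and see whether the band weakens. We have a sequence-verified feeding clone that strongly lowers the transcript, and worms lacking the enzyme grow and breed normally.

Use feeding RNA interference, just as you planned.

Transgenic hairpin RNAs earn their extra work when a conclusion depends on lowering a gene in one tissue while sparing its neighbor. In C. elegans, for instance, a GFP hairpin made in the hypodermis strongly silences GFP there without visibly affecting the seam marker scm::GFP. People relying on that separation use the dpy-7syn1 promoter, since native dpy-7 has slight activity in dividing seam cells, and they examine both tissues because laboratories see different amounts of spread.

You are identifying a band in a lysate of whole animals. It makes no difference which tissue loses the enzyme, and the body-wide reach of feeding helps you. The worms also stay healthy without it, so you will have plenty to collect.

1. Grow your clone and an empty-vector control, both in the feeding bacterium HT115(DE3), in LB with ampicillin.
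2. Seed them on separate nematode growth plates containing 1 mM IPTG and 25 µg/mL carbenicillin. Leave the plates overnight at room temperature to induce RNA production.
3. Add synchronized first-stage larvae, and raise both groups at 20 °C with ample food.
4. Harvest both groups at the stage you normally blot, and wash them several times in M9 buffer to remove bacteria.
5. Heat the worms in SDS sample buffer, and load equal amounts in adjacent lanes.
6. Transfer the proteins, record a total-protein stain, probe with your antibody and take an unsaturated image.
7. Divide each band's background-subtracted intensity by its lane's total protein. Compare knockdown with control across three independent cultures.

A band that consistently weakens after knockdown supports your identification. Leave the injection needles in the drawer and start the feeding cultures.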